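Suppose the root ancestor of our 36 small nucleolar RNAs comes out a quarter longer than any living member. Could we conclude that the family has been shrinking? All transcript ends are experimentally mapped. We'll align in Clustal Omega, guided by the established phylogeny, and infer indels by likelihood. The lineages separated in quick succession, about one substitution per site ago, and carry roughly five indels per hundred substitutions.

Misannotated boundaries are the obvious source of odd lengths, but your mapped ends exclude them.

Your claim would rest on a single output of an approximate procedure, trusted because its input is right. Yet sound input can make such a procedure better in general and worse in one place, so confidence in the phylogeny doesn't transfer automatically to the root. You could end up describing the loss of nucleotides that never existed.

The evidence comes from simulated proteins. On trees like yours, the true guide tree worsens the deepest ancestors from Clustal Omega and PAGAN, for no established reason, while helping most others. Separately, most aligners give overlong ancestors, probably because homologous residues split across columns become extra ancestral ones. I suspect both effects in RNA, but can't assert them.

So length alone wouldn't establish shrinkage. Realign with MAFFT L-INS-i (`--localpair --maxiterate 1000`), a leading choice for protein roots, and with PRANK given your tree. Also let Clustal Omega choose its own guide. Reconstruct from each untrimmed alignment on the established phylogeny. Then simulate RNAs on that tree with balanced insertions and deletions, and run your original pipeline. If it inflates those known roots by a similar amount, your long ancestor is no evidence of shrinking.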